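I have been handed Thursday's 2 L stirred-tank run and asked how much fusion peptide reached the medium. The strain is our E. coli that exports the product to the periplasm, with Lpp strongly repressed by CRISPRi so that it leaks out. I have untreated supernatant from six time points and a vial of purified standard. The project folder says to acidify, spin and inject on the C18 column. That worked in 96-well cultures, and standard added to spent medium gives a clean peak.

Before booking the column, I should consider where the peptide is. These cells shed outer membrane vesicles, which probably enclose it and resist acid, so HPLC could miss nearly everything. A spike is free peptide and cannot test that, and success in plates need not carry over to tanks. I will heat whole supernatant in SDS sample buffer and run dilutions on a Coomassie-stained Tricine gel beside purified standards. Within their linear range, micrograms of intact peptide divided by microliters of original supernatant gives g/L. I will trust HPLC only if it matches on early, middle and late reactor samples.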